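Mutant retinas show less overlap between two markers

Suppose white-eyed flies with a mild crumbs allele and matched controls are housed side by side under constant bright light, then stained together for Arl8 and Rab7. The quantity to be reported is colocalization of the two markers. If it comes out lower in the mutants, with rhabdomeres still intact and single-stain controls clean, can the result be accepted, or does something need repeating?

This is the expected result, and the housing suits the measurement.

Constant bright light causes trouble when the aim is to compare the size and intensity of Arl8 clusters in these flies. Controls form clusters too, which erases the difference between genotypes. That comparison calls for 12-hour bright days and completely dark nights.

Here the readout is Arl8–Rab7 colocalization. Constant bright light reveals its reduction in the mild crumbs mutant, whereas the light/dark cycle misses it. Repeating the work with dark nights would therefore remove the condition that lets you see the effect.

Finish with the ordinary checks. Confirm that both genotypes were imaged with the same settings and that neither channel was saturated. Apply one thresholding rule to coded images, and treat each fly as a replicate. Give the brightness and duration of exposure in the methods, so that readers know the conditions under which the finding holds.

If those checks pass, keep the lighting as it is and report reduced Arl8–Rab7 colocalization in the mutant under constant bright light.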